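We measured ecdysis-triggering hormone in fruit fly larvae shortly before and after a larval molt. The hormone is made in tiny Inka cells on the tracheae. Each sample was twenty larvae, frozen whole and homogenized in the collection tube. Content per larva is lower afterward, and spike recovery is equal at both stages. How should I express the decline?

Hormone confined to small structures can seem depleted when dissection leaves those structures behind, and a broadly distributed reference will not expose the mistake. You extracted whole larvae, so the Inka cells entered the tube at both stages and that concern does not apply.

Calculate 100 × (1 − mean after/mean before), with a confidence interval based on independent pools. Describe the result as the net decline in whole-body hormone, since your extracts include both stored and circulating peptide.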